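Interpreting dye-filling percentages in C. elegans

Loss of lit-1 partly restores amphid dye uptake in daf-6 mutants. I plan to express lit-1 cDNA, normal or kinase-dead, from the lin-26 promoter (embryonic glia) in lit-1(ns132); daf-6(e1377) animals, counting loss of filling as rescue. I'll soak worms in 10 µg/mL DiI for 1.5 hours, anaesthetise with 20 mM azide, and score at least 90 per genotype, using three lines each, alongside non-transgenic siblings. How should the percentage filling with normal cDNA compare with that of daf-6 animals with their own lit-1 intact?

I'm expecting the direction to be downward, because daf-6 animals have blocked amphid channels and almost never fill, and losing lit-1 reopens some. Restoring LIT-1 in embryonic glia, while the channel forms, should restore the block.

Could the transgene simply damage the amphid and mimic rescue? It would have to disable nearly every amphid that would otherwise fill, in three independent lines, which seems unlikely. The kinase-dead lines also test for promoter and general protein burden. They wouldn't exclude harm from excess kinase activity, but normal filling with the same array in a wild-type background would settle that if needed.

I also consider mosaicism, assuming these are extrachromosomal arrays. An animal lacking the array in the relevant glia on one side could still fill. That requires both array loss and successful suppression, which is only partial, so I'd expect just a small residue.

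I therefore predict that normal cDNA will bring filling down close to the daf-6 single-mutant level, roughly zero to 10%, with some lines slightly above that baseline. Non-transgenic siblings should keep the double mutant's partial filling, as should kinase-dead lines if catalytic activity is required.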